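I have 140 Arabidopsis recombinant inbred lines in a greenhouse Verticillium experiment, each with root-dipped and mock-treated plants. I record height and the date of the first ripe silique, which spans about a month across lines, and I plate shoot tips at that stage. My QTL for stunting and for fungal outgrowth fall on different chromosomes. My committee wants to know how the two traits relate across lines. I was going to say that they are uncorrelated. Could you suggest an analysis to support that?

I would expect a weak positive correlation between retained height and colonisation, around 0.3. Traits with separate QTL can both follow development time, and yours varies by a month. In this system, slow lines can be both more stunted and less colonised, so your healthiest-looking lines may carry the most fungus. The evidence for that direction is narrow, so check it in your cross.

1. For each line, take D as days to maturity in mock plants, since infection shifts timing. Let H be mean inoculated height divided by mean mock height, and C the percentage of tips yielding fungus.
2. Calculate r(H,D) × r(C,D), the correlation expected from development alone. Two negative correlations give a positive product.
3. Find what remains with the partial correlation, [r(H,C) − r(H,D)r(C,D)] / √[(1 − r(H,D)²)(1 − r(C,D)²)], bootstrapping lines for an interval. A value near zero means development could explain the association, without proving causation.
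4. Map D and compare its loci with both sets of QTL.

Repeat in another season with shared reference lines, analysing each run separately, because stunting ranks can reverse.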